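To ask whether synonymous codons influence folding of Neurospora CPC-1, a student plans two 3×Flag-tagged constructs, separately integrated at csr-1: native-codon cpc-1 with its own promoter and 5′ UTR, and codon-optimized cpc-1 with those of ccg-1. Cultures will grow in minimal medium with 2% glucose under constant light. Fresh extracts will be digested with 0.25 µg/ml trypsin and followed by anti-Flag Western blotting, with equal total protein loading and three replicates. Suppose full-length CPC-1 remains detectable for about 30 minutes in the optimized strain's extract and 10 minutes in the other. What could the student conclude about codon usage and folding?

Slower digestion can indicate altered folding, but the time until a band disappears also depends on its starting intensity. Could the optimized strain simply contain more CPC-1? That is likely, since it has a different promoter, lacks the upstream reading frames that restrain native cpc-1 translation, and has codons that favour expression. Equal total protein loading does not equalize CPC-1. With an identical five-minute half-life, for illustration, a 16-fold excess would remain visible 20 minutes longer. Overexpression could also alter aggregation or partner binding.

The student therefore cannot conclude that codon usage affects folding. Both constructs need the same promoter and 5′ UTR, comparable CPC-1 levels, and decay curves normalized to time zero.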